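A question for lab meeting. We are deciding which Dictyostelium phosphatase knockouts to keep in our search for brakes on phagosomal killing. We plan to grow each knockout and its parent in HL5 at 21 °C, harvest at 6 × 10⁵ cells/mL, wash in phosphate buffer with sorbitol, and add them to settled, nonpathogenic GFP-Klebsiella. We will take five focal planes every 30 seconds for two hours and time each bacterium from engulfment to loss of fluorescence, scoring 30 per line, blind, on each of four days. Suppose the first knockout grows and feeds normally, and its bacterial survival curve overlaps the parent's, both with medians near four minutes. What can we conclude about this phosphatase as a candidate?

The knockout grows and feeds normally, so sickness or poor uptake is unlikely to be concealing anything. Timing from engulfment also separates uptake from later events. With 120 bacteria per line, scored blind across four days, I would trust the overlap as a description of when the fluorescence disappears.

But GFP goes dark when its chromophore is protonated or the protein is destroyed, and neither event is the same as death. Bleaching could remove the signal, although it should be gradual and affect uneaten bacteria too. Drifting out of focus could do it, but five planes make that an unlikely explanation for most events. Acid entering the bacterium is the likeliest cause of such rapid extinction.

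That makes the four minutes important. The phagosome must close, acquire proton pumps and acidify, and the bacterium must lose control of its internal pH. Those steps could plausibly occupy most of that interval. A mutant that damages bacteria poorly could still show a long delay, so the assay suits a search for lost killing. We are looking for the opposite, however. Removing a brake should make killing faster, and a bacterium damaged earlier might keep glowing until the compartment becomes acidic enough.

Faster imaging would not solve that. Thirty-second frames already divide the median into eight intervals, enough to reveal a halving. My concern is that the parent may be near the shortest time this reporter can show. I haven't established such a floor, but it would produce these overlapping curves whether or not the phosphatase restrains killing.

I conclude that the deletion does not appreciably accelerate GFP extinction in an already efficient parent, and I would keep the candidate as unresolved. I would retest the deletion in a slow-killing background, such as a kil2 mutant, against that mutant alone, where there is room to see acceleration. My one check would be to confirm any acceleration by counting surviving colonies, since faster acidification alone could imitate it. I am fairly sure the present result cannot exclude a brake, although it gives no positive reason to think this phosphatase is one.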